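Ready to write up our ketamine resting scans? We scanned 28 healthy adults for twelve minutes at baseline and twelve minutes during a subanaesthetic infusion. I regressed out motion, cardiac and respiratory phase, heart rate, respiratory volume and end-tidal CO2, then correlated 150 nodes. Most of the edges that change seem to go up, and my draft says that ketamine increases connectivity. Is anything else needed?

BOLD correlations arise whenever two nodes share a fluctuation, whether it comes from neurons, pulsation, breathing or movement. Ketamine alters those bodily sources, and some of their spatial patterns survive regression of the recordings. They then look like extra connectivity. Strip them out with spatial independent component analysis (ICA), and your mostly positive changes may become mostly negative.

So run ICA on each run, classify components with FIX, and inspect baseline and infusion labels. Put the noise time courses into your existing regression, using 24 motion terms and filtering data and regressors identically above 0.01 Hz. Make that your primary analysis. Compare it with recordings alone, tissue signals alone and ICA alone, keeping motion throughout.

To learn whether merely adding regressors causes a flip, scramble the Fourier phases of the ICA and physiological regressors until each has |r| < 0.1 with its original, and append them to the tissue model. Similar decreases would suggest nonspecific signal loss.

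Test atanh(r_infusion) − atanh(r_baseline) with false discovery rate correction each time, and cross-check with network dual regression, which tends to be steadier. Label disagreements as pipeline-dependent. Favouring ICA is a judgement, as it can remove neural signal too.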